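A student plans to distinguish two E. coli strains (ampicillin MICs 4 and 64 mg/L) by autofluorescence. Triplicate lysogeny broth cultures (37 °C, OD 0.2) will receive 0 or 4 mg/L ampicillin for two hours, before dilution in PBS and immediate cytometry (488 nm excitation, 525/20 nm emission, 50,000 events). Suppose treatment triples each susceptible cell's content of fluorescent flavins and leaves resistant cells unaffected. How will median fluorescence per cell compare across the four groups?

I'll start with the flavins inside the cell. They absorb at 488 nm and emit around 525 nm, so the optics suit them. Some are quenched by their proteins, but unless that share changes greatly, tripling the content should roughly triple their light. Flavins secreted into the broth no longer count towards a cell's pulse, and dilution and baseline subtraction remove most of the medium's steady glow.

Could the cells lose their contents before being read? At its MIC, the susceptible strain will suffer some lysis, and ruptured cells become dim ghosts or debris. These would have to approach half the gated events to pull the median down to the dim population. Immediate reading in PBS limits further loss, and a scatter gate that excludes debris while retaining elongated cells should leave the bright population in charge of the median.

I also wonder about size, since ampicillin produces filaments and bulges. The cytometer's pulse area reports total fluorescence, however, and the supposition is that total flavin per cell triples. That gives the same signal whether it sits in a normal cell or one three times larger. Enlargement would matter to a claim about concentration or metabolism, but it neither cancels nor multiplies this increase, and it is itself a sign of susceptibility.

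Finally, the light becomes a number with background added. Bacterial autofluorescence is weak, so this can compress the ratio. As a rough example, if flavins supply half the untreated reading, tripling them doubles the total.

I expect the treated susceptible group to have the highest median, up to about three times its untreated control and probably somewhat less. Treated and untreated resistant cells should match each other and lie near the untreated susceptible cells, allowing for baseline strain differences. Each strain's treated-to-untreated ratio should therefore distinguish them as planned.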